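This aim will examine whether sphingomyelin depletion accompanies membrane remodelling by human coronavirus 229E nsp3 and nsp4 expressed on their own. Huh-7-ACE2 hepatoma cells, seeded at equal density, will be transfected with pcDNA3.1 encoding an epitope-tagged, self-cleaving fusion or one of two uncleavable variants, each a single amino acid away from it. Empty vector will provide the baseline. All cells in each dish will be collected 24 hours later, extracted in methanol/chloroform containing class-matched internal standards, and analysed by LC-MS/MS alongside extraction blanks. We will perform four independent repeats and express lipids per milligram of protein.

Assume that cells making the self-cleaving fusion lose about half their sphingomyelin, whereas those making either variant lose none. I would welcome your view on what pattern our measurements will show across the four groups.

Let's follow a cell through the day. It takes up DNA over the first few hours, begins making protein and, if it has the self-cleaving fusion, loses half its sphingomyelin by harvest, as we have assumed. Its untransfected neighbour meets the same reagent but keeps its sphingomyelin. Solvent then stops metabolism in both and pools their lipids.

So we first need to allow for dilution. The fall across the dish is about half the fraction of cells expressing the fusion. If we take roughly 30–60% transfection, we get a 15–30% fall. We would need delivery down near 10–20% for the effect to sink into typical measurement scatter, and staining a parallel well for the tag would tell us where we stand.

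Could unequal delivery of the three plasmids create the pattern instead? From the cell's side, they are practically the same object, with the same size, backbone and promoter, and uptake happens before the altered amino acid exists. DNA preparations can differ modestly, but a shift from 40% to 30% transfection only changes our fall from 20% to 15%. A cell making either variant loses nothing, so those dishes stay at baseline however many cells take up DNA. The stress of transfection itself is shared with the empty-vector cells. Unequal delivery therefore won't plausibly change the ordering.

We should see lower sphingomyelin per milligram of protein only with the self-cleaving fusion, at roughly 70–85% of empty vector, depending on the fraction transfected. Both uncleavable variants should sit near 100%, indistinguishable from empty vector and from each other.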